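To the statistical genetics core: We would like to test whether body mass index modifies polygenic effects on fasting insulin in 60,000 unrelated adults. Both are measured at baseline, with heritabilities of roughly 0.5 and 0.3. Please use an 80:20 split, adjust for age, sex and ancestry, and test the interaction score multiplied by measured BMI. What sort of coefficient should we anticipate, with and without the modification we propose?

Thank you for the request. One thing affects our answer: your modifier is itself an inherited trait that the outcome could plausibly act upon. Wherever that is so, an interaction running backwards can put the outcome into the tested term, which then correlates with it as a matter of arithmetic.

For your traits, imagine that insulin alters the effect of a genetic value g on BMI. The discovery scan would assign weight to g's variants, and score × BMI would include about g² × insulin. You could therefore get a positive coefficient with or without your proposed modification, and might conclude that adiposity changes genetic effects on insulin when the reverse is true. Robust standard errors cannot remove this upward bias, and it would recur in another cohort.

We suggest putting BMI's additive polygenic score in the product, because it doesn't carry the g × insulin term. We would add a BMI scan in discovery and confirm the score's performance in the target set. The model would keep measured BMI, the additive insulin score, the interaction score and your covariates. We would then repeat both scans with insulin as the modifier and correct for the two directions.

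Expect less power, especially in reverse, where the insulin score will probably be weaker. Support for the method comes mainly from simulation, so we would simulate null and one-way interactions on your genotypes before treating significance in only one direction as support for that direction.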